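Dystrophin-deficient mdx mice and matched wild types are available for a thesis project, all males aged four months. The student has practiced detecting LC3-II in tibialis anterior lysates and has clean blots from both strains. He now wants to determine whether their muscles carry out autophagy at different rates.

**1. What must he measure beyond resting LC3-II?**

He needs accumulation under a clearance block, because a strong resting band could mean brisk production or poor disposal. Each strain receives intraperitoneal vehicle or 0.4 mg/kg colchicine at 0 and 24 hours, with collection at 48. Using shared blots normalized for loading, he subtracts each vehicle mean from its colchicine mean and tests the genotype-by-colchicine interaction within each diet.

**2. Must the mice go hungry?**

Usually they need not, as fed muscle tends to respond. Reports are inconsistent, though, so he first confirms a rise in fed wild types and uses their variance to plan numbers. He adds groups fasted during treatment only if that check fails or he wants induced flux. Fasting needs specific approval, water and a closely watched pilot to find the shortest useful duration. Two days can cost roughly 20% of body weight, and dystrophic animals may tolerate it poorly.

**3. Would an unresponsive pilot justify extra colchicine?**

No, 0.6 mg/kg is potentially lethal. He should call basal flux unresolved, even if fasting later separates the strains.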